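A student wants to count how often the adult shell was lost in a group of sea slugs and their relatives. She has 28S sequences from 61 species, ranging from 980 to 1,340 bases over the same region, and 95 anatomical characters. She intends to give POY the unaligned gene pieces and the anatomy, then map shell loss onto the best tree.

The sequences vary greatly in length, and their alignment will be chosen alongside anatomy that may track shell loss.

**1. How could this affect her count?**

POY can reposition nucleotides to suit the anatomical tree, even with equal costs. If unrelated slugs look alike, molecular evidence against their grouping may disappear, and several losses may be counted as one.

**2. How should she build the tree?**

She should align to secondary-structure templates, verifying stems through substitutions that preserve pairing. Sites that align confidently in every species enter as prealigned data, with gaps as a fifth state. Only ambiguous regions enter unaligned, each separately, with non-homologous helices kept apart. She then searches these together with anatomy, setting all costs and weights to one.

**3. What should she check before reporting a number?**

She should compare trees from the fixed sites, all molecular data, anatomy and the combination, and report whether the count changes. Anatomy still influences the free regions, and structural mistakes stay fixed. The limited evidence for this approach concerns stability, so a steady count could still be wrong.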